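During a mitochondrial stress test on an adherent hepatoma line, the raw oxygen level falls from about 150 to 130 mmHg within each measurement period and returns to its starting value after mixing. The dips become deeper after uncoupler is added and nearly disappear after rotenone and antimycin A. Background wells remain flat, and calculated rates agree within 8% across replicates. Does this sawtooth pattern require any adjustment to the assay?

No adjustment is needed, because that sawtooth is how the analyzer measures respiration. The probes lower to enclose a few microliters above the cells, the cells draw down the oxygen, and OCR is calculated from the decline. The probes then lift, and mixing replenishes the chamber.

Everything you describe fits a healthy run. Deeper dips after uncoupler reflect faster respiration, and their near disappearance after rotenone and antimycin A shows that the consumption is mostly mitochondrial. Full recovery means that mixing is adequate, and a trough of 130 mmHg is far above the level at which oxygen becomes limiting. Flat backgrounds and replicates within 8% are also good, so keep your seeding density and cycle timing and analyze the rates as usual.

If you later change the cell line or density, or use a treatment that raises respiration, look at the raw trace after uncoupler, when demand is highest. These are the patterns that would justify a change:

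- If oxygen falls toward roughly 50 mmHg, or a deep dip flattens at the bottom, seed fewer cells or shorten the measurement, since maximal respiration may be underestimated.
- If oxygen no longer recovers between cycles, add a minute or two of mixing or reduce the density.
- If basal dips become hard to distinguish from the background wells, seed more cells.

It is worth saving this trace with its cell number and uncoupler concentration as a reference, since it will make any odd run much quicker to diagnose.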